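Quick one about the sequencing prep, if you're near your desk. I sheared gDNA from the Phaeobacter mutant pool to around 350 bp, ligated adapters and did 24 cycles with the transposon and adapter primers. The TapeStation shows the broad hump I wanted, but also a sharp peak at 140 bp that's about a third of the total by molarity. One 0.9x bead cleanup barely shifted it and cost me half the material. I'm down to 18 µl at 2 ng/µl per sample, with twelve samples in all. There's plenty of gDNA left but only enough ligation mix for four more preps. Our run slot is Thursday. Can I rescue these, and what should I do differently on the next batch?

Yes, these are very likely rescuable. The 140 bp peak is probably adapter or primer dimer, which clusters preferentially and needs to go. You have 36 ng per sample, which is plenty once pooled.

Assuming they're already indexed, pool half of each, balanced by the molarity of the hump, for roughly 200 ng. Run that on a 2% agarose gel and cut about 250 to 600 bp, or use a Pippin. Elute in 15 to 20 µl. Even 30% recovery gives around 10 nM, and you keep half as backup. Without a gel, try two 0.8x cleanups on the pool, first testing the beads on ladder, since 0.9x should have removed more.

Recheck on the TapeStation, aiming for under 1% dimer, and quantify by qPCR. If you're short, add four to six cycles with the outer Illumina primers, only after removing the dimer. Save the four ligations for any samples that fail.

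Next time, use less adapter, about tenfold molar excess over fragments, and clean up twice before PCR. Use a hot-start polymerase and two rounds, roughly 15 cycles and then 8 to 10 with a nested transposon primer, cleaning between them. Include a no-template control: a peak there points to primer dimer, while one only in ligated samples suggests adapter carryover.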